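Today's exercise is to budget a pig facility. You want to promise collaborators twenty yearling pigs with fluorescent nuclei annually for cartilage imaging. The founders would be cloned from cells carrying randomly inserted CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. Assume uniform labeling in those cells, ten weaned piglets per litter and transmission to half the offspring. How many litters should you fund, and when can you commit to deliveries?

You probably divided twenty by five and got four litters. That assumes weaned carriers become healthy yearlings, and that your founders live to breed. With this construct, pigs can develop lameness, tremor and ataxia at three to five months, severe enough for euthanasia. We don't know whether excess fusion protein or the accompanying elements are to blame. We do know it's inherited, so funding extra litters won't rescue you.

Spend the money first on different founders. Leave out CAG, the attachment regions and PGK-puro. With Cas9 and 1 kb homology arms, insert IRES-H2B-eGFP into the 3′ untranslated region of one beta-actin allele, keeping its stop codon and polyadenylation signal. Those pigs are fertile and show no such disease through at least two years. You give up about half the signal in cultured cells and can still image chromosomes.

Mate carriers to wild-type animals, because homozygote safety isn't established. Now four litters, plus a margin for ordinary losses and chance, is a sensible estimate. Budget for that, and commit to deliveries only when your founders are healthy adults.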